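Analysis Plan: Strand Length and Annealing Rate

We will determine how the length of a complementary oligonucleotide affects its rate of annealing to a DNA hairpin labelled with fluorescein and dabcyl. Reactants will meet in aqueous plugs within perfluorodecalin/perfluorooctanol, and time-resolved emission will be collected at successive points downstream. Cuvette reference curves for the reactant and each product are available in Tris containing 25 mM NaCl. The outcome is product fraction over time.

The existing references will be replaced, and every aqueous feed will contain 150 mM NaCl. At low salt, this carrier can change hairpin decays in ways that cuvette controls do not reveal, which would bias the product fractions. Kinetic fitting will begin only when plugs and cuvettes agree within about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime. Because support for 150 mM is limited to one system, any disagreement will prompt an upward salt titration in both formats until the curves converge.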